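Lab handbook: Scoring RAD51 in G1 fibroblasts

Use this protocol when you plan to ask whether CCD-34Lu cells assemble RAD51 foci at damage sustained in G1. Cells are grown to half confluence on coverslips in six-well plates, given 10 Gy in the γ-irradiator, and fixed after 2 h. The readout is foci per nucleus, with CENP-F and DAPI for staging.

1. Keep parallel wells in 50 ng/mL nocodazole from 1 h before irradiation until fixation. Otherwise, damaged cells can divide and bring foci into G1, a history that CENP-F and brief EdU labeling both miss.
2. Include vehicle and sham wells to separate drug effects from radiation effects.
3. Confirm that treated wells lack anaphases and telophases but retain S/G2 foci, since the drug must stop division without suppressing RAD51.
4. Compare G1 scores to establish origin. Treat an abolished signal as inherited and an unchanged one as essentially free of carry-over. If some survives, credit G1 with no more than that.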